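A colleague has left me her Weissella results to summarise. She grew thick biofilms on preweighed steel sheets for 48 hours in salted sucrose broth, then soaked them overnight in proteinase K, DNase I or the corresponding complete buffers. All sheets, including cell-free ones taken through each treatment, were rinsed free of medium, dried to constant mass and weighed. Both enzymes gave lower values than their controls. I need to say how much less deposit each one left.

A hasty percentage could mistake dye uptake for biomass if these were crystal violet readings. Protease, like periodate, can increase that stain, possibly by loosening cells that stay attached. But she weighed the deposit, and loosening alone cannot change dry mass. I can proceed normally, subtracting each sheet's starting weight and its blank's gain, then calculating 100 × (1 − treated/control). I will report both reductions with their uncertainty. The DNase result is plausible too, since DNA can support a two-day film and salt need not stop the enzyme.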